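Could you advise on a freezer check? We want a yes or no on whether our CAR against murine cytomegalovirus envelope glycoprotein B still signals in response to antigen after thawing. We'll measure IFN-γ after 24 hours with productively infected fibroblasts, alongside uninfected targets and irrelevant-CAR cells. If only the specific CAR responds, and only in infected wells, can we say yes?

Most people would worry that stressed cells secrete cytokine spontaneously, but your uninfected wells would expose that.

More interesting is that two sources feed one reading. That misleads whenever the whole is credited to one of them, as when mussels tangled in seaweed add girth that gets recorded as plant growth. In your wells, free virions carry glycoprotein B and can activate the CAR themselves, so IFN-γ could exaggerate recognition of infected cells.

However, you're asking only whether the receptor still signals on meeting its antigen. Virions may well supply part of the response, but a CAR triggered by a particle has passed that test just as surely as one triggered by a cell. No split between the two could change your answer. Run the check as planned, and if you get that pattern, record that the thawed cells retain antigen-specific signalling.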